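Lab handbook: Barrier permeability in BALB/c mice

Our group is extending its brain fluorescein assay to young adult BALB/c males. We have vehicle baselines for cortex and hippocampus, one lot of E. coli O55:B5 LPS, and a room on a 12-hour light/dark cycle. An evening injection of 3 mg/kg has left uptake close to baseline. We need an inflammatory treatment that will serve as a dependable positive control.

1. Try repeating a lower dose before escalating. In C57BL/6 mice, a single injection can go from barely effective at 3 mg/kg to sometimes lethal at 5 mg/kg, whereas two smaller doses can give consistent, survivable leak. Why repetition helps is untested.
2. Start with a small approved cohort and time-matched vehicle controls. The evidence is limited to young C57BL/6 males, and other laboratories' results are mixed.
3. Inject 2 mg/kg intraperitoneally one hour after lights-off, under red light, because morning dosing produces little leak.
4. Repeat that amount 24 hours later. Track weight and humane endpoints, since BALB/c tolerance may differ.
5. After another 24 hours, give 100 µL of 100 mg/mL sodium fluorescein subcutaneously. Larger tracers such as dextrans can miss this leak.
6. Wait 45 minutes, anesthetize, collect serum, and perfuse to clear intravascular dye. Divide fluorescein per gram of tissue by fluorescein per microliter of serum to correct for circulating tracer.
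7. Adopt the schedule only if mice survive and separate from controls. If leak is weak, check lighting, timing and LPS handling first, because each affects the response.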